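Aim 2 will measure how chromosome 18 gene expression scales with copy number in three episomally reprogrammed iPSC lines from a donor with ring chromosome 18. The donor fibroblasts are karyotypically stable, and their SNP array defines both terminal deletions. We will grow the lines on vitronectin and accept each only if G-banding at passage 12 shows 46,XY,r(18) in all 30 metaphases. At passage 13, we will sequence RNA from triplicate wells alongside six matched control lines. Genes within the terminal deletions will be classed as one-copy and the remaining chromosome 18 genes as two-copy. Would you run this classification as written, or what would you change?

Our first worry with a ring in iPSCs is that cells lose it and duplicate the normal homologue, restoring two copies of the deleted genes. Those cells would read as 46,XY, though, so our acceptance rule catches them. Thirty ring-bearing metaphases out of thirty exclude a ringless population above roughly 10% with 95% confidence, and one more passage leaves little time for a takeover. Vitronectin gives us no particular reason to doubt that.

What the banding establishes is that a ring is present, whereas our classification depends on what it contains. Sister chromatid exchange can produce a dicentric ring that breaks and reseals with segments gained or lost. A change of several megabases could still be scored as r(18), because small rings band poorly. Each line has also passed through a single-cell bottleneck, so an early rearrangement could occupy every cell and give us thirty matching metaphases.

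Can the fibroblast array cover that gap? It describes the average starting population, so it would miss both a rare founder cell and anything arising during reprogramming. Stability in fibroblasts need not carry over to rapidly dividing pluripotent cells. We could therefore label genes as two-copy when a line carries one or three, distorting the very relationship we want to measure. Triplicate wells would share the error, the controls would not identify its cause, and inferring copy number from the RNA would be circular.

We should change one thing: run a SNP array on each ring line using DNA from the passage 13 harvest, and assign gene copy number line by line from that, excluding mosaic segments. The banding criterion and sequencing design can stay. Hidden rearrangement is a risk, and these rings may well be intact, but we cannot confidently assign their dosage from the fibroblasts.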